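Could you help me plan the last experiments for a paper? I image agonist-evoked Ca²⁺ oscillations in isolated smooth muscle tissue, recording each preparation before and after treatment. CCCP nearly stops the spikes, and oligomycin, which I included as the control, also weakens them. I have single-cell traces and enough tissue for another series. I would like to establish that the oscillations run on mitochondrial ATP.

Repeat both treatments with a mitochondrial antioxidant, and measure reactive oxygen species (ROS), before assigning either effect to ATP. When oligomycin stops the synthase, electrons accumulate in the respiratory chain and escape more readily to oxygen. The ROS formed can suppress oscillations, so your drugs may agree for different reasons.

1. Set up six groups: vehicle, oligomycin and CCCP, each with and without MitoTEMPO. Begin with 1 µM oligomycin for 20 minutes, 1 µM CCCP and 10 µM MitoTEMPO. Keep your before-and-after recordings. This comparison matters most.
2. Divide each cell's F/F₀ trace by an asymmetric least squares baseline. Extract spike amplitude and frequency, and measure the slow plateau from the baseline. A stable plateau argues against reduced Ca²⁺ entry.
3. Express inhibition as 1 − after/before for each animal. Test antioxidant against no antioxidant directly, using Welch's test if the groups are unpaired.
4. Assay total ROS as well as superoxide, which alone can miss the change. Include pyocyanin as the positive control and N-acetylcysteine as the negative control.
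5. Use TMRE to verify that depolarization occurs only with CCCP.
6. If you can, photorelease caged IP₃. Release that survives oligomycin but falls when CCCP is added supports separate mechanisms.

Rescue of oligomycin alone implicates ROS in its action, and continued spiking with the synthase blocked argues against a need for mitochondrial ATP synthesis. CCCP then probably acts by depolarization. Rescue of both suggests that ROS are common to them. Where inhibition remains, confirm that MitoTEMPO prevented the ROS rise and measure ATP. Should oligomycin prove inactive on repetition, combine it with CCCP to test for ATP drainage through the reversed synthase.

Published findings are mixed, and support comes from unpressurized arteries at room temperature without ATP measurements. Establish the extent of rescue yourself, particularly if your tissue is warm, pressurized or weakly glycolytic.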